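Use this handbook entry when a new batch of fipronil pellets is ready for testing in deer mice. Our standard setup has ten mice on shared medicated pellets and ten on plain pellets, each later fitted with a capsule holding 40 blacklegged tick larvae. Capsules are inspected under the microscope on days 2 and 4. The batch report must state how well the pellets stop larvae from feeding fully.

1. Recover the replete larvae from every mouse. Use single wire cages over water, searched twice daily from infestation through day 4 and onward while live larvae feed. Log flat larvae separately, since only replete ones demonstrate a finished meal.
2. Report 100 × (C − T) / C, where C and T are average replete recoveries per control and medicated mouse. Never substitute the drop between microscope counts. Hidden feeders, attached corpses and late attachers can make a partly effective batch look perfect.
3. Store the fed larvae for about eight weeks and recalculate from nymphs per mouse, because some never molt.
4. Treat mice as replicates and record how many released fed larvae, because survivors can all come from one animal.
5. Assay fipronil sulfone in every treated mouse's plasma and compare it with that mouse's yield, because a shared hopper hides who ate.
6. Check that all controls released replete larvae and compare the proportions of ticks accounted for, because uneven losses skew efficacy.
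7. Label the figure as a laboratory result, because capsules do not establish field performance.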